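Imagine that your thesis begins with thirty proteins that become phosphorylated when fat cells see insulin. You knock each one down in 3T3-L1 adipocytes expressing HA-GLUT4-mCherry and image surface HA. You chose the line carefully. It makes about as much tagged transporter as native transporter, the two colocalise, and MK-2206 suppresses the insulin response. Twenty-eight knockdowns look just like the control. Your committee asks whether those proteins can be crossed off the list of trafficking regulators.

What can you honestly tell them? Only that the reporter didn't change. You showed that it responds to a hormone and a drug, but you never asked whether it responds to losing a gene. It can do the first two well and the third very badly. Notice, too, that matching native expression has doubled the cell's GLUT4. We don't know whether that, the tags, the promoter or the normalisation is responsible, and the evidence rests on one construct in one model. So you test your own.

Differentiate reporter and parental cells side by side. Knock down about ten regulators, with Rab10, Stx16, Trarg1, Stx6 and Vps45 among them, and check that depletion matches. Don't lean on Akt1/2, whose knockdown can be silent, or Tbc1d4, which can go the unexpected way. Give zero, 0.5 and 100 nanomolar insulin for twenty minutes, in bicarbonate buffer, since HEPES alone costs you sensitivity.

Now stain the parental cells with LM048, live, cold and without glucose, and fix afterwards. Look for about a fivefold insulin response, and for staining that falls when you deplete GLUT4. Stain HA in the reporter cells. In both, stain surface transferrin receptor, and measure total GLUT4 so that a ratio can't hide lost protein.

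Here is the part to remember. Divide every knockdown signal by its own non-targeting control, for each line, cargo and dose. Put parental responses on the x axis and reporter-line responses on the y axis, and fit a line with an intercept. A slope near one, with only replicate scatter, passes. If GLUT4 lies flat while transferrin receptor follows the diagonal, the knockdowns worked and your reporter is missing them. No multiplier will rescue that. If both lie flat, investigate transfection and noise.

Finally, take the negatives you care about back to parental cells and measure native GLUT4. Then answer your committee.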